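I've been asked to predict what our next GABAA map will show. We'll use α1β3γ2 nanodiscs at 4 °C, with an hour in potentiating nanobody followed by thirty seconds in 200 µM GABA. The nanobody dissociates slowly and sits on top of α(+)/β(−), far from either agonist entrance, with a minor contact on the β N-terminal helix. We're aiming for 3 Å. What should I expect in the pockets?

The obvious worry, a bulky protein blocking the way in, is answered by where it sits. Still, the receptor spends a long time with something that promotes its ligand-bound shape, and only a moment with the ligand. If taking that shape means closing a door, the ligand may find the door already closed. Favourable binding at equilibrium wouldn't tell me how quickly it gets through.

The doors here are the two β subunits' C loops. Only one β is touched, and that contact apparently tilts it enough to close its loop. The other should close on GABA normally. Both would then resemble the GABA-bound reference, tempting me to count two ligands.

My forecast is two closed pockets and one visible GABA: the potentiator, added first, will probably have shut the contacted subunit's pocket remotely and left it empty despite 200 µM agonist. The evidence is slight, and absent density wouldn't rule out low occupancy. I'll refine without symmetry, contour on the uncontacted site's GABA, and inspect the other pocket and its side chains at that level. I'll also ask for matched grids with GABA added before nanobody, where both pockets should fill.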